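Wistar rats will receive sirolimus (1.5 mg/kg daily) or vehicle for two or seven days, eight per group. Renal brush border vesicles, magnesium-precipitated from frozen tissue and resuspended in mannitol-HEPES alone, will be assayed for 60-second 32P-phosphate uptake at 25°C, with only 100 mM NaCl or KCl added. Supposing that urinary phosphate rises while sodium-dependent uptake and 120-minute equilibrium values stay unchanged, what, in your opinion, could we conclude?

I start with what the vesicles preserve. They retain the transporters that were in the brush border when the kidney was taken, and they test them under a sodium gradient that I impose. Unchanged equilibrium values suggest comparable vesicle volume, so a difference in vesicle size or sealing is unlikely to conceal a transport change.

Could preparation in drug-free buffer remove an inhibition that existed in the rat? For that to matter, sirolimus would have to block the cotransporters directly and reversibly at the low free concentrations reached in vivo. Its established action is through FKBP12 and mTOR, and renal phosphate reabsorption is regulated mainly by changing the number of cotransporters in the apical membrane. Such a change survives isolation, as the effects of parathyroid hormone and dietary phosphate do. Sirolimus is also heavily bound in blood, so little is filtered. Direct blockade isn't strictly excluded, but I have little reason to expect it.

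I also wonder whether 60 seconds is too late, since uptake may be departing from its initial rate as the sodium gradient dissipates. That could compress a small difference, but uptake at this time and temperature ordinarily still reflects transporter activity, so a substantial loss should show.

I would conclude that sirolimus increases urinary phosphate without detectably reducing the sodium-dependent phosphate transport capacity of the renal brush border at two or seven days. This argues against loss of apical cotransporters as the cause. It doesn't establish that reabsorption in the intact kidney is normal, because that also depends on the cell's sodium gradient, membrane potential and basolateral exit. Plasma phosphate and creatinine clearance, giving filtered load and TmP/GFR, would distinguish a greater phosphate load from a tubular leak arising elsewhere in the process.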